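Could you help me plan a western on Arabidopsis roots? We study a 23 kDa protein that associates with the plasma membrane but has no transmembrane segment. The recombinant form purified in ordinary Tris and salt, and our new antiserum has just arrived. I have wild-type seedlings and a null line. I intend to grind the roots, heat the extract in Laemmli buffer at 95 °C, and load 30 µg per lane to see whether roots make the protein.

Put unheated samples on that first gel too. Boiling in SDS can erase the signal of a membrane-associated protein, even a small one that purifies without detergent. The evidence for such proteins is narrow, so let your own blot decide.

1. Grind both genotypes frozen, then sonicate on ice with protease inhibitors, since heat will not be there to stop proteolysis.
2. Add reducing Laemmli buffer and divide each extract in two.
3. Keep one half at room temperature for 10–15 minutes, and give the other 5 minutes at 95 °C.
4. Promptly load 30 µg of each, beside recombinant protein treated both ways.

Look for a band present in the wild type and absent from the null line. Position alone is unreliable because unheated proteins can migrate oddly. Adopt whichever treatment gives the stronger specific band, and keep boiling if they tie.

If both are blank, try unheated microsomes, and spike recombinant protein into unheated extract to find your detection limit. Until a band appears, describe the protein as "not detected" in roots.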